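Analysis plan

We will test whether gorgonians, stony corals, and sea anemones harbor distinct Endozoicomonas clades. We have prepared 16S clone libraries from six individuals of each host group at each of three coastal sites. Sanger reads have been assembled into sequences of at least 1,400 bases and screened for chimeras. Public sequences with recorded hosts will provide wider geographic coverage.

We will assign every clone and reference to a 16S copy type before testing host associations. Endozoicomonas can carry divergent copies, so pooling them could divide one symbiont among clades and create or conceal specificity. Types will be defined by alignment blocks that distinguish copies within complete genomes and recur among strains. Ambiguous sequences will be excluded.

The primary analysis will use the type commonest among references. We will allow for losing roughly a third of sequences, record losses by host, and analyze any substantial second type separately. Because the error from pooling is not well quantified, we will also inspect an unfiltered tree labeled by type and host.

Retained sequences will be realigned with Hahella and Zooshikella. We will infer parsimony and maximum-likelihood trees with 1,000 bootstraps each, and a Bayesian tree with convergence checks. For each fully resolved pair with n tips, disagreement will equal the number of unshared splits divided by 2(n − 3). This can reach about two-thirds, so conclusions will rest solely on strict-consensus clades and concern only broad host groups.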